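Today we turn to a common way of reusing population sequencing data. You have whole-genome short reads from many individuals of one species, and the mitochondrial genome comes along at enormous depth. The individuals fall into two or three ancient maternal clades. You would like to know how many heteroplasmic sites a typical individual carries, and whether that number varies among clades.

Most people align everyone to the standard mitogenome and count, but that sequence belongs to one clade, and the others can acquire false mixed sites simply by being far from it. You can have huge depth, demand mapping quality above 30 and ignore alleles below 15%, and still see the distant clade come out well ahead.

Treat that first alignment as a way of sorting individuals. Build a coding-region tree, label the clades, and keep the noisy-looking samples. For each clade, find a complete, trustworthy sequence close to its root. Align everybody to each of these in turn, changing nothing else, and tally mixed and missing coding positions. Ask with a rank test whether each clade does worse away from home. That pattern is the signature of reference bias.

From there on, every count, exclusion and comparison must come from the individual's home reference. Please remember that above all.

Our evidence comes from one pipeline with mitochondrial-only references. Shallow clades, or including the nuclear genome, may shrink the effect, and the reciprocal alignments will tell you.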